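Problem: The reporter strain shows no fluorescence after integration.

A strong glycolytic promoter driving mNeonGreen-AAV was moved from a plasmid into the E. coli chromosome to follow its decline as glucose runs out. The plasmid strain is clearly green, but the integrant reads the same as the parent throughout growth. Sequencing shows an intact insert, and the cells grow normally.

Likely cause: The degradation tag is too aggressive for one gene copy. Proteases probably consume the reduced protein supply before it matures, so success on a plasmid is a poor guide, and raising detector gain will not help.

Remedy: Replace AAV with ASV. Its reputation for slowness is misleading with mNeonGreen, which tags destabilize more than they do many other fluorescent proteins. Expect to give up somewhat less than half of the untagged signal for a half-life of around an hour.

Verification: Reports vary among laboratories, so test the diagnosis. Put untagged mNeonGreen at the identical locus. If that strain is also dark, investigate expression. If it glows, excessive degradation is the likely fault.

Next, treat the ASV and untagged strains with chloramphenicol plus spectinomycin, after confirming sensitivity. Take readings at ten-minute intervals over three hours, correcting for background and optical density. The half-life is the time at which the ASV-to-untagged ratio reaches half its starting value. Repeat near glucose exhaustion and confirm a known shutoff. Do not assume the same rate during prolonged starvation.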